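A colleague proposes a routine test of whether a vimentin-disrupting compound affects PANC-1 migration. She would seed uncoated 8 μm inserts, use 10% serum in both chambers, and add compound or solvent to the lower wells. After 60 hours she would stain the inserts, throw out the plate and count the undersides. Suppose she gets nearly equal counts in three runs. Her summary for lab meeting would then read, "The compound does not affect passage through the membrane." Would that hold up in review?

The summary would not hold up, because the discarded plate contains some of the cells that passed through. PANC-1 cells cross and drop into the lower well during long assays with serum in both chambers. They anchor through focal adhesions tied to the cytoskeleton, and disrupting actin fibers, vimentin networks and those adhesions makes more of them let go. Her compound targets that machinery. The membrane can carry the same number of cells in both groups while the number beneath it differs, and three consistent runs would all share that blind spot.

The seeding, dosing and timing can stay as they are. The harvest should change as follows.

1. She should transfer the inserts to a fresh plate for fixing and staining, leaving the original wells intact.
2. She should view those wells under the microscope, noting floating cells now because the floor count will leave them out.
3. She should draw off the medium and fix each floor with 70% ethanol.
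4. She should wash each well twice with PBS.
5. She should count eight random fields at 100× in every solvent and compound well, and count the undersides as before.
6. She should do this in three independent experiments and plot both locations for both groups.

The wording of the conclusion also needs care. More cells on the floor would show that the compound has an effect which membrane staining misses. It would not by itself show that looser anchoring is responsible, because the compound might also increase crossing or help cells survive and multiply after landing.

She should replace "throw out the plate" with these steps before the first run. With equal undersides and fuller treated floors, her slide should read, "The compound increases the number of cells on the lower-well floor without changing the number on the membrane."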